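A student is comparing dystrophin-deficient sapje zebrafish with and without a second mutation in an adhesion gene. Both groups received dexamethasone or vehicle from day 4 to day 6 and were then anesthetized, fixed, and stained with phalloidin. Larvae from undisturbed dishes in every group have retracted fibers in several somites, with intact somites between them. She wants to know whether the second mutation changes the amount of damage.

A fiber detaches when its load exceeds its attachment strength. With N fibers, the expected count is therefore N × p, where p is the probability of that happening.

When ordinary activity leaves p near zero, as seems to happen with dexamethasone alone, different strengths yield identical counts. An hour of swimming at 39 °C before fixation can then separate them.

Here, fibers already retract in undisturbed dishes, so p is well above zero and heating is unnecessary. She should score her existing specimens blind and compare severity classes between genotypes within each treatment by chi-square, using an exact test for sparse counts.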